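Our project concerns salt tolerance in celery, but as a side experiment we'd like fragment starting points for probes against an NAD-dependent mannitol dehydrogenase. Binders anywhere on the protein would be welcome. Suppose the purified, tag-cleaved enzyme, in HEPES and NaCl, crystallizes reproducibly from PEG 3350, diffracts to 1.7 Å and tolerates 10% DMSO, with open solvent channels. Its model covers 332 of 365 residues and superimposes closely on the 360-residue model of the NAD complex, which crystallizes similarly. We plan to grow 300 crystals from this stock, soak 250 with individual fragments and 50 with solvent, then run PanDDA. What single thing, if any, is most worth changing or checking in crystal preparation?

We already have most of what a fragment screen needs. Reproducible 1.7 Å diffraction, open channels and tolerance of 10% DMSO dispose of the usual soaking worries, and 50 solvent crystals should give PanDDA an adequate ground state. The tag is gone, and HEPES, NaCl and PEG are unlikely to compete seriously with fragments.

Now let's compare the models. Ours lacks 33 residues, while the NAD complex lacks only five. Floppy termini would hardly matter, but about 28 residues become visible with cofactor in a similarly grown crystal, which suggests that NAD orders part of the protein. The close superposition cannot reassure us here, because it compares only residues present in both models. We could have an excellent core while the walls of one or more pockets remain disordered. PanDDA can recover weak occupancy, but a millimolar fragment will rarely pay the energetic cost of folding its own binding site.

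Could something else explain the gap? This enzyme belongs to the zinc-dependent alcohol dehydrogenase family, so metal loss is conceivable, as is proteolysis. However, assuming both structures came from comparable preparations, the nearly complete complex argues against either. Cofactor-dependent ordering is the simplest reading, although we are inferring it without seeing where the missing residues lie.

What would adding NAD cost us? We would block the cofactor cleft, which is itself a good fragment site. But we have no particular need for NAD-competitive binders, and we would keep the remote surfaces while probably gaining a properly formed substrate pocket, with better prospects for selective probes. Since the complex crystallizes similarly, switching should be cheap.

The main risk is therefore spending 300 crystals on a partly disordered form, and the change we should make is to co-crystallize with saturating NAD, keeping it in all fragment soaks, solvent controls and cryoprotectant. Before scaling up, we should confirm on a few crystals that diffraction and the extra ordered residues survive 10% DMSO.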